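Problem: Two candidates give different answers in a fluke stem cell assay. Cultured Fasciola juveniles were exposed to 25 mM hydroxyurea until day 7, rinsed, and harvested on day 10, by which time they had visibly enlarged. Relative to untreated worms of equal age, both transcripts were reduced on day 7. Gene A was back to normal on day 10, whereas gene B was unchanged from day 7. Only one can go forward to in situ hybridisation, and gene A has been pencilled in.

Likely explanation: Gene B may be the better choice. Renewed growth does not show that neoblasts have restarted, and three days after this exposure their EdU labelling is expected to remain far below normal. Gene A could simply be responding to growth or the end of drug stress.

Action: Assay nanos and argonaute in the same RNA, expressing each as treated divided by age-matched untreated. In a repeat culture, replace the drug daily and give both groups a 24-hour EdU pulse ending on day 7 or, in separate worms, day 10. If the markers and labelling remain low, take gene B forward, provided its decrease resembles that of the markers. If they recover, favour gene A.

Prevention: Make rebound a selection rule only after a pilot shows that labelling falls and then returns. Try less drug, fewer days or a longer washout, without assuming that 10 mM is reversible.

Limits: Support comes from a single regimen, and the transcript behaviour is inferred from cell counts. Permanent cell loss is unproven.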